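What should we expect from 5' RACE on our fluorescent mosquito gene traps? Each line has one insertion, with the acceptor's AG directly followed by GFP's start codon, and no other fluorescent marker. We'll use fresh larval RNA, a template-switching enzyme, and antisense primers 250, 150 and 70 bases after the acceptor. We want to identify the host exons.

Cross-priming on a related fluorescent gene is a common concern, but your lines carry none.

You are also relying on one region to report every form of a transcript, which fails if processing can remove that region. In traps with a long linker or internal ribosome entry site, a cryptic acceptor just before the reporter can eliminate the primer sites while the animal still glows.

That requires dispensable sequence under the primers. Your acceptor abuts the start codon, so all three already sit in coding sequence that any fluorescence-producing message must keep.

Go ahead as planned. Expect inner products containing about 70 bases of GFP, the upstream host exons and your adapter, with lengths varying between genes. Sequence them and map the host portion as usual.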